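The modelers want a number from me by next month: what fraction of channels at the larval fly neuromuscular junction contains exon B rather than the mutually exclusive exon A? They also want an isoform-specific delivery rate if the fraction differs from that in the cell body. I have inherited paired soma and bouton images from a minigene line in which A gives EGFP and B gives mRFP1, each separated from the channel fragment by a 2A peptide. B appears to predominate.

First I must keep soma and bouton values apart and calibrate each against a line with the fluorophores traded. Raw intensities mix abundance with detection efficiency, and one calibrated ratio need not hold across the cell. At each location, I will multiply red/green from the B-red line by green/red from the B-green line. The square root is the reporter's molar B:A ratio, r, and its B fraction is r/(1 + r).

If B really dominates, I expect a higher fraction in boutons, though support comes from a single gene. I will calculate D = log2(bouton B/A ÷ soma B/A) per animal. Averaging the two lines' mean D values isolates the color-independent shift, and halving their difference estimates the color contribution. I will repeat this with different background estimates, which could bias both lines together.

Even an exon-linked shift cannot supply a delivery rate. Its cause is unknown, and released fluorophores do not track membrane channels. The modelers can have two clearly labeled reporter fractions, but the synaptic channel fraction requires isoform-specific tags on the endogenous protein.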